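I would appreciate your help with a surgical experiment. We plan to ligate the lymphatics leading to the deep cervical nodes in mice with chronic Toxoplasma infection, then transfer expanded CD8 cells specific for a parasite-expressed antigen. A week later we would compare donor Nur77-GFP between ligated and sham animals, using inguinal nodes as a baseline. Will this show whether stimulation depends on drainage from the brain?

Your one-week harvest is the concern. By then, in at least one such infection, expanded CD8 cells in nodes show similar GFP with or without antigen, so ligation could falsely appear irrelevant. Full dilution of a division dye still differs four- to sixfold, and it is about as common in inguinal as in cervical nodes, which spoils your baseline.

Label donors with CellTrace Violet, and include time-matched ligated and sham mice infected with the antigen-free parental strain. Judge ligation by whether it reduces the day-seven fully diluted fraction's excess over parental, comparing like nodes.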